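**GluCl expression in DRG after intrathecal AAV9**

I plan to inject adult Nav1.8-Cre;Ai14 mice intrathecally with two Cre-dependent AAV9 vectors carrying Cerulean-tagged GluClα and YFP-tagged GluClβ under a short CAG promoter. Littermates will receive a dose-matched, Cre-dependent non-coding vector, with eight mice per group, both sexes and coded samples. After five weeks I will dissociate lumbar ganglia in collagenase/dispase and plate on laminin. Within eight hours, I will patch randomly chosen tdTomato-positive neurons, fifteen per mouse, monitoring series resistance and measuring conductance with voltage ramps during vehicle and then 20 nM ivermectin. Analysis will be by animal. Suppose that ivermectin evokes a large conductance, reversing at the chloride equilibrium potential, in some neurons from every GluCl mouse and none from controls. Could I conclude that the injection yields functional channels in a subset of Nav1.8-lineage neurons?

For this current to appear, both vectors must reach the same neuron, undergo Cre recombination and produce subunits that assemble at the surface. Many neurons will miss one of those steps, but that only reduces the responding fraction, and the claim concerns a subset. Choosing tdTomato-positive cells at random avoids selecting for bright viral expression. The reporter marks past as well as present Cre activity, which matches the wording about lineage, and its red signal is readily separated from Cerulean and YFP.

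I next ask whether dissociation could create the result. Enzymes may damage surface channels, and fragile neurons may be lost, but both would mainly hide responses or distort their frequency. Eight hours in culture could alter trafficking somewhat, yet the vectors have had five weeks to express, so channels arising only in the dish seem unlikely. Channels left behind in severed axons would simply go uncounted.

Could something else carry the current? Ivermectin acts on native GABA-A, glycine and P2X4 receptors, but generally at higher concentrations than 20 nM, and the littermates would share those responses. Their matched vector dose also covers effects of injection and capsid. A deteriorating seal should appear in both groups and would tend to reverse near zero rather than at the chloride equilibrium potential. Series resistance error could distort a large conductance, but it is monitored and would not manufacture one.

Ivermectin also clings to tubing and washes out poorly, so carryover could activate later cells before their baseline is recorded. That would shrink the measured response, however, and could not explain responses confined to GluCl mice.

None of these risks undermines the stated conclusion, so I would go ahead as planned. With that result, I would be confident that the injection yields functional, ivermectin-gated chloride channels in a subset of Nav1.8-lineage neurons, as measured shortly after isolation. Whether those channels silence the neurons in the living animal is a separate question that your claim does not depend on.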